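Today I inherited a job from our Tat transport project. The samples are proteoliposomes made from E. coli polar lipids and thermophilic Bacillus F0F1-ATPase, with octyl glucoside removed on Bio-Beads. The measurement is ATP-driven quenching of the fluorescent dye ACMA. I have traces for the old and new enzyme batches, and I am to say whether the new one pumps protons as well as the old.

Does this lipid mixture lack anything that matters? It would if I were measuring precursor movement through reconstituted TatABC. That process needs the glycolipid MPIase, which has to be supplied separately because ordinary reconstitution leaves too little. But my traces report proton pumping by F0F1 alone. There is no precursor to recruit, and this enzyme works in plain phospholipid vesicles. I can use the samples as they are.

I will confirm that both batches were reconstituted at the same protein-to-lipid ratio and assayed with equal amounts of vesicles, ATP and magnesium at the same temperature. Then I will normalize each trace to its fluorescence before ATP addition and compare the initial slopes and final extents of quenching. An uncoupler should restore the fluorescence, and protein-free liposomes should show no comparable response.

ACMA gives a relative measure, so I will report the new batch against the old without claiming an absolute pH gradient. If they agree within the scatter between replicate reconstitutions, I will approve the new enzyme.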